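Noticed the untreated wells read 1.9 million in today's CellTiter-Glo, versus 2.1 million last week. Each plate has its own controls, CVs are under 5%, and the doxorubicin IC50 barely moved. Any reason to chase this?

No, a 10% shift between weeks is normal for CellTiter-Glo. Raw luminescence moves that much with reagent age, temperature or slight seeding differences, and your on-plate controls cancel it out. With CVs under 5% and a steady doxorubicin IC50, the assay is working, so normalise to today's untreated wells and carry on.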